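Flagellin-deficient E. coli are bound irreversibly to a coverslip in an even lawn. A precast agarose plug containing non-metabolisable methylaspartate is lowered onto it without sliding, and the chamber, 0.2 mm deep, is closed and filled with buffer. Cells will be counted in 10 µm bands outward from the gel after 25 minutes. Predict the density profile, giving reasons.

Model answer: Extra growth near the source can be dismissed, because the attractant cannot be used as food.

A subtler issue is that immobile objects are being counted beside an obstacle. When liquid has to carry such objects into position, it may bypass the fluid next to the obstacle, and diffusion fills the vacancy very slowly. That is probably why non-swimmers pipetted around an existing plug can leave an empty band that resembles repulsion.

This requires the cells to arrive with the liquid. Here they already cover the glass when the plug is placed, and they cannot detach, so the path taken by the buffer has no bearing on where they lie. Expect a flat profile, within counting noise, and count from the gel edge as planned.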